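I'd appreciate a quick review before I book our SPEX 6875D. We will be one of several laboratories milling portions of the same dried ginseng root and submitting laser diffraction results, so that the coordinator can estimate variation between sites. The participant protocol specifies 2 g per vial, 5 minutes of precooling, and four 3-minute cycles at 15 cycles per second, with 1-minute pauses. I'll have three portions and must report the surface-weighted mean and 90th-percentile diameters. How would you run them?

Run all three at 15 cycles per second, exactly as written.

The rate would need changing if your aim were the finest possible ginseng powder. In this mill, 10 cycles per second gives about half the mean diameter that 15 does, and prolonging the faster run does not catch up. Your job, however, is to reproduce a fixed protocol so that sites can be compared. A finer powder from your laboratory would add a difference in settings to the variation the coordinator is trying to measure.

Weigh 2 g from each portion into the specified vials. Precool for 5 minutes, then give the four 3-minute cycles with their 1-minute pauses. Keep the duration unchanged even if you see coarse particles.

Disperse and measure each powder according to the coordinator's instructions. The surface-weighted mean is D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ, and the 90th percentile comes from the same volume distribution. Book the mill for those three runs and submit both diameters for each, along with the settings.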